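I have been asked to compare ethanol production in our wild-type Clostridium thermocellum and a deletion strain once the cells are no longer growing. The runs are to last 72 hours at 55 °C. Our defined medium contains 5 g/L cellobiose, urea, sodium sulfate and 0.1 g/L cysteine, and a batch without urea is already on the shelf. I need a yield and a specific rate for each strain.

That batch won't do for three days. Without nitrogen, I should expect fermentation to stall after about a day with half the sugar left, possibly because pyruvate-forming enzymes need ammonium.

I'll keep the urea and limit sulfur. That means omitting sodium sulfate, swapping other bulk sulfates for chlorides and lowering cysteine to 0.01 g/L. With so little reductant, I must deoxygenate carefully.

I'll resuspend anaerobically washed cells at OD600 0.6 to 0.7, allow about one doubling, and start my clock at the plateau. Complete-medium bottles will confirm normal growth, and sulfur-limited bottles without sugar will show what glycogen contributes.

I need cellobiose, glucose, ethanol, acetate and lactate measurements. Fermented cellobiose is moles consumed minus half the moles of glucose released. Product divided by that gives my yield, and fermented cellobiose per liter divided by biomass concentration and time gives my rate. Rates drop quickly at 55 °C, so I'll report each interval, labeled as sulfur-limited.

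The recipe has had little testing, so I'll first confirm that both strains keep fermenting beyond 24 hours.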